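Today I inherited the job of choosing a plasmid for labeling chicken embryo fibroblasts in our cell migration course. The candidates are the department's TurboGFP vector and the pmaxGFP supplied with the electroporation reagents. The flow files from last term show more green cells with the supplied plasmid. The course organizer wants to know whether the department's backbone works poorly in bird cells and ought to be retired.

What does a cell need in order to count as green? It needs enough signal to clear its own background, and that depends partly on the protein. Putting TurboGFP in place of pmaxGFP's aggregating GFP can give dimmer cells and fewer positives, although the proteins are close kin. Last term's files therefore cannot condemn our backbone. I don't know how large the effect is in chicken cells, so I'll measure it.

I need one new construct, the kit backbone carrying our TurboGFP with the same start context and position in the message. Then I'll electroporate all three plasmids at equal molar doses on several days, setting gates with a nonfluorescent plasmid.

Within each day, dividing our vector's score by the new construct's score tests the backbone. Dividing the new construct's score by pmaxGFP's tests the reporter. I'll do both calculations for intensity as well as percentage. If the two TurboGFP plasmids tie, the backbone can stay, and any remaining advantage of the kit plasmid belongs to its insert.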